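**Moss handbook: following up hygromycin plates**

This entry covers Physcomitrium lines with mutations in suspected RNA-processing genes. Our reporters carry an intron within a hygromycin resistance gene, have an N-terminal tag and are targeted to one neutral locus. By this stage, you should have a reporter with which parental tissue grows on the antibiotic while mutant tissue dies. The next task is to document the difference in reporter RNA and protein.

1. Check parental tissue by RT–PCR and immunoblot first. Tissue can survive on less product than these assays show, so the best plate reporter may look nearly inactive in both genotypes. If spliced RNA and full-length protein are clear, keep using it.
2. Otherwise, build about four introns ranging from efficient to weak. Vary branchpoint-to-acceptor spacing without creating a closer acceptor, which could take over. Useful distances in moss are uncertain and need calibration.
3. Test each in both genotypes by growth, gel and blot, because each assay discriminates over its own range.
4. Choose separately for each assay. This step matters most. Plates need a weak reporter that leaves only the mutant below the survival threshold. Gels and blots need an intermediate one with a strong parental band and a reduced mutant band, even when both genotypes survive.
5. Include the efficient construct to verify detection, and look for tagged, truncated protein as evidence of expression. If these controls work but neither genotype shows spliced product, move to a stronger reporter.
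6. Report the entire series so that readers can relate survival to splicing.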